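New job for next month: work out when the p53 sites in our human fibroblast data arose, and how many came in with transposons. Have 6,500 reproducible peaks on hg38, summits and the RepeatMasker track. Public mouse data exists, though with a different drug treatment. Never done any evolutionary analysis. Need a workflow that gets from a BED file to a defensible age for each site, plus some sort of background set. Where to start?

Start by dating the DNA under each site using existing genome alignments. That gives a defensible sequence age, though binding may have begun later. The mouse data can support conserved binding, but a missing peak could just reflect the different drug.

- Locate the response element. Scan 50 bp either side of each summit with FIMO and the JASPAR TP53 matrix, starting at p < 0.0001. Keep the best match, and analyse peaks without one separately, as they may be indirect.
- Find its orthologues. Lift about 100 bp around each motif using UCSC chains to chimp, orangutan, macaque, marmoset, mouse lemur, mouse, dog, cow, elephant and opossum. Begin with `-minMatch=0.5` and require reciprocal mapping.
- Confirm absences. Even permissive liftOver misses regions that other aligners find, which can make sites look too young. Retry failures at `-minMatch=0.1` and query an independently built alignment such as Ensembl EPO mammals, for the species it covers (UCSC multiz reuses the same pairwise alignments). Call a region non-alignable only when both fail. Some rescued matches may be false, so spot check flanking gene order.
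- Assign two ages. Sequence age is the common ancestor with the most distant species retaining the region. For motif age, rescan the orthologues and infer the gain by parsimony. Report branches, treat assembly gaps as unknown, and flag patchy patterns.
- Call transposon origin. Use bedtools to require that the motif itself lies within a transposon, excluding simple and low complexity repeats. Check whether the family consensus carries the motif, which helps separate sites delivered on insertion from those that arose by later mutation.
- Build the background. Draw 10 to 100 random regions per site, matched for length, GC, mappability and promoter distance, and process them identically. Add unbound p53 motifs as a second control, and correct family enrichment tests for multiple comparisons.

Pilot on 200 sites and inspect a dozen in the UCSC browser. A useful check is that sites should not predate their host transposon family, and primate LTR10 and MER61 elements, known carriers of p53 sites, should stand out. Repeat with stricter and looser cutoffs to see which ages hold, and note that unique read mapping undercounts young repeats.

If many ages remain ambiguous, move to the Zoonomia Cactus alignment, which offers denser sampling and reconstructed ancestors at a greater computing cost.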